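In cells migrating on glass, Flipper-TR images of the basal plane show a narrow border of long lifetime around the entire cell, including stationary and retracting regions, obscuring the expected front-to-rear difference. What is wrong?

Probably nothing is wrong with your imaging. Membrane adhered to glass has a shorter lifetime than free membrane, possibly through altered lipid packing. At the perimeter, the focal volume includes free membrane curving upward, giving a 1 to 2 µm border whatever the edge is doing.

- Check first with a short z-stack, with the pinhole at 1 Airy unit or less. Plasma membrane about 3 µm up should also read longer than the basal interior. Probe orientation may contribute where membrane curves.
- Background can inflate mean arrival times in dim edge pixels. Pool the rim photons and fit with a background term. If the border disappears, use pooled fits throughout.
- Internalised probe can lower the interior lifetime. If the contrast grows after staining, image sooner and mask bright vesicles.

For the next analysis, exclude the outer 2 µm. Better still, subtract the profile of shape-matched, actin-arrested cells (8 µM jasplakinolide, 5 µM latrunculin B, 20 µM Y-27632), which keep the rim. Compare front and rear at equal distances from the edge and a fixed focus, with at least 10,000 photons per region. Beyond the rim, expect a roughly linear decline over about 10 µm behind protrusions and a low plateau at retracting edges. Align short frames before summing so that movement doesn't smear the border inward.

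If no difference remains, confirm that hyperosmotic shock lowers the lifetime. A responsive probe would suggest that the gradient is small, as is likely in slow cells, or absent, which front and rear tether pulling can test independently.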